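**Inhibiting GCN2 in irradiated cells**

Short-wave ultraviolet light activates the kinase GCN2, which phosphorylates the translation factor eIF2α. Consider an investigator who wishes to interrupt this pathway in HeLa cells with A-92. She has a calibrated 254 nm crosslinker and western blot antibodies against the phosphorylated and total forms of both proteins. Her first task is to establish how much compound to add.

Use the lowest concentration that prevents the UV-induced increase in eIF2α Ser51 phosphorylation without increasing it in unirradiated cells. GCN2 autophosphorylation at Thr899 appears to be a more direct guide, but it can remain largely intact at such a concentration. An investigator who insists on erasing it may reject an active inhibitor or overdose the culture. The margin can be narrow: a few times the effective dose may induce the very phosphorylation she meant to prevent.

Begin with vehicle and a twofold series from about 1.25 to 20 µM. Prepare two dishes for each condition and irradiate only one. Because other kinases also act on Ser51, the drug-only dishes are needed to distinguish compound-induced stress from incomplete inhibition.

Keep exposure and timing identical to those of the intended experiment. A starting point borrowed from U2OS cells is 20 mJ/cm², followed by two hours of recovery in drug. Blot for phospho-eIF2α, total eIF2α and a loading control. Phospho-GCN2 may be included as evidence of kinase activation.

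Next, express each lane as a ratio of phosphorylated to total eIF2α. If B is the ratio for unirradiated vehicle, S for irradiated vehicle and D for irradiated, drug-treated cells, then:

Fraction remaining = (D − B) / (S − B)

Select the first dose at which this approaches zero and the drug-only ratio does not exceed B. An upturn at higher doses probably marks the end of the useful range.

Finally, verify that GCN2 knockout or knockdown produces similar suppression and a similar phenotype. Where the stimulus also engages PERK, PKR or HRI, stressed GCN2-deficient cells define the target level. Some translation arrest and stress granule formation survive GCN2 depletion, so neither justifies a higher dose.

Experience varies among laboratories, and other inhibitors may behave differently. Readers should therefore repeat the titration and genetic check for each cell line and stimulus.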